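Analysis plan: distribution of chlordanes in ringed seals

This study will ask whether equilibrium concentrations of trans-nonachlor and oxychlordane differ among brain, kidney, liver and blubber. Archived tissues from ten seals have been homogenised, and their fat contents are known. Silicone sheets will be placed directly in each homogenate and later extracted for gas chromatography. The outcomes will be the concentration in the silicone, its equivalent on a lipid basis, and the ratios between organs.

Every sheet will be corrected using its own weight gain, because absorbed lipid adds chlordanes to the extract. A shared factor would miss differences between organs of twofold or more. A factor based on fat content could order them wrongly, since we anticipate gains near 0.3% in brain and 0.6% in the less fatty kidney.

1. We will solvent-clean and dry sheets of at least two thicknesses between 125 and 350 µm, then record each initial mass, m. A microbalance is required because gains may be only a few tenths of a milligram.
2. Each jar will hold replicate sheets and enough tissue to keep analyte depletion below 5%. Procedural blanks will run alongside.
3. Exposure will take place at 4 °C. Oily blubber will stand unmixed for two to three days. Sheets in lean tissues will be moved eight to ten times daily for seven to nine days.
4. After wiping, a brief water rinse and drying, each sheet will be reweighed to give f = (final mass − m)/m. No value will be borrowed from another organ.
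5. The blank-corrected amount in the extract, A, will be converted to the silicone concentration by C = A/[m(1 + Kf)]. K will be the compound's lipid/silicone partition coefficient, or 23 where none is available. The lipid-based concentration will be K × C.
6. Blanks and replicates will establish weighing noise, particularly for brain, where scatter may rival the gain itself. Equilibrium will be accepted when corrected concentrations agree across thicknesses.
7. Organ ratios will be calculated within each seal and reported both corrected and uncorrected.

Omitting the correction would probably overstate concentrations by somewhere between 5% and 30%, but kidney-to-brain ratios by only about 7%, so small contrasts are most at risk. The anticipated gains have little evidence behind them, and some seals may show the opposite order. Our measured gains will take precedence.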